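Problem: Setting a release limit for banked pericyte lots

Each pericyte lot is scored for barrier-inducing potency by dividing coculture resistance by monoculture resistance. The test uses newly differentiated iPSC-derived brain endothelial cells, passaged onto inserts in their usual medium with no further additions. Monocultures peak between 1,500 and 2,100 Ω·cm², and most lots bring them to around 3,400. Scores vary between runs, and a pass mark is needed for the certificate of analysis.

**Likely cause:** The denominator may reflect plating stress. Endothelial cells passaged without ROCK inhibitor can fall about 50% short of their attainable resistance, and pericytes make up the shortfall. The score then rises whenever plating goes badly. Averaging more runs will not turn it into a measure of induction.

**Fix:** Repair the baseline before choosing a limit. Supplement the endothelial suspension with 10 µM Y-27632 regardless of whether it was ever frozen. Exchange both compartments for inhibitor-free endothelial medium at 24 hours, then start coculture. Retest several lots beside inserts plated the old way, including monocultures for both procedures. Track duplicates daily for a week in three or more differentiations.

**Decision:** If lots still raise resistance above a high, sustained baseline, derive the pass mark from that gain and its variability. If the treated monocultures match the cocultures, the old score measured rescue and cannot certify barrier induction. Relabel it as a rescue assay or choose another potency test.

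**Limit:** Support for this explanation is narrow, so confirm it in your own cells before revising certificates.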